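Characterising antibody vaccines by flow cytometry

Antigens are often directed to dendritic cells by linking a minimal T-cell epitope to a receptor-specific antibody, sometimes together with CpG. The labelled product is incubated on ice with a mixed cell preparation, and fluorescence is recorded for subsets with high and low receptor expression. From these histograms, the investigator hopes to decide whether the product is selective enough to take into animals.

Every exposed component of a conjugate is a potential ligand. A minimal epitope can bind dendritic cells without warming, so receptor-negative cells acquire stain and receptor blockade is incomplete. The pattern resembles aggregation or Fc binding. Phosphorothioate CpG contributes further binding, sometimes enough to make targeted and control conjugates look alike. Receptor expression alone therefore overstates selectivity when cargo binds.

1. Assemble the unmodified antibody, the conjugate and an isotype bearing a similar amount of cargo. Test all three on both subsets.

2. Run dilutions from about 0.3 to 120 nM and work below saturation. Conjugation may move saturation from around 10 to 90 nM, so 30 nM is a useful starting point.

3. Compete each component, as this is the step that identifies the source of binding. Use 100 µg/ml unlabelled antibody for the receptor, 15 µM free unbiotinylated peptide for the epitope and 5 µM non-stimulatory phosphorothioate oligonucleotide for CpG. Apply them 15 minutes ahead, both separately and in combination to uncover masked routes.

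4. Express inhibition in each subset as (unblocked − blocked)/(unblocked − background), using median intensities. The values need not add to one. Epitope binding is indicated when free peptide nearly eliminates isotype-peptide staining while only partly lowering targeted staining.

5. Replace a binding epitope with a longer peptide or, by preference, full-length antigen fused genetically. Verify complete receptor blockade and near-background isotype staining on the final product, because adding CpG can undo the improvement.

6. Assess uptake and T-cell priming in animals against the cargo-matched isotype. Neither good staining nor equal uptake reliably predicts priming.

The peptide effect rests on largely qualitative evidence for one epitope in one mouse system, and should be measured afresh for each construct. Its binding partner is unknown, with surface MHC class I an untested possibility.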